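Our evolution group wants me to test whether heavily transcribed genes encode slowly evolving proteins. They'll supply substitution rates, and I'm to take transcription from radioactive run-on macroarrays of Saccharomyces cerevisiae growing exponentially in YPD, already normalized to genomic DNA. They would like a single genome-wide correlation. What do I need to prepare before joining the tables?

I need matching Pol II ChIP data. On these arrays, run-on drops with ORF length more steeply than ChIP, even after DNA normalization, so any link between protein length and evolutionary rate would leak into my correlation.

I'll convert both assays to log2 z-scores and fit lowess length curves for each, separately by probe design, starting with a 20% span. From each run-on score I'll subtract the gap at that length, run-on curve minus ChIP curve. Those corrected scores are what I'll correlate with substitution rates.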